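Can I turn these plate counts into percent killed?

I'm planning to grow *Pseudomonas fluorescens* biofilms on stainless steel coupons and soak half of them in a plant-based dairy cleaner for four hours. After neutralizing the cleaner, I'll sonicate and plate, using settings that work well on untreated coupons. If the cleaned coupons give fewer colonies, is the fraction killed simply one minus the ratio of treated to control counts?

A biofilm plate count comes from knocking material off a surface, breaking it up and growing a colony from each viable piece. A lone cell and a large clump both score one, and anything left on the steel scores nothing. Your formula therefore assumes equal dispersal, and it also counts cells washed away during soaking as killed.

Treatments can change cohesion. In one sucrose-grown *Streptococcus mutans* laboratory strain, four hours of caffeine or xylitol can leave biofilms resistant to sonication that disperses the controls. That makes it a risk for your organism and cleaner, so check once.

Put about three cleaned and three untreated coupons through your routine. Under a microscope, look for clumps in the liquid and residue on the steel. If both are similarly scarce across groups, keep your settings.

Otherwise, first try lengthening sonication in steps, imaging and plating both groups each time, because sonication can itself damage cells. Use on all coupons the shortest routine that disperses the tougher group without lowering viability, and report the reduction in viable attached cells. If no routine qualifies, switch to a readout on intact biofilms.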